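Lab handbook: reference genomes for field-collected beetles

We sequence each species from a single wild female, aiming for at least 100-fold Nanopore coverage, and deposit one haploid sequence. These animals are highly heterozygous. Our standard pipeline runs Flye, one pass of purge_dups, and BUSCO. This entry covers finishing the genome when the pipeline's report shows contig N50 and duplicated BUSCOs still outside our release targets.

1. Align reads to the whole draft, including flagged haplotigs (redundant allelic contigs), using LAST and last-split, so both alleles compete.
2. Discard only reads assigned to haplotigs. They create graph forks, causing breaks that further purging cannot repair.
3. Reassemble from scratch, so Flye rebuilds those regions. Half your coverage must suffice.
4. Repeat until purge_dups flags nothing, resetting cutoffs because filtering lowers depth.
5. Keep the round best balancing contiguity and BUSCO duplication with completeness intact, since later rounds can be worse.
6. Compare it with the once-purged draft, because supporting evidence comes only from tunicates.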